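Cells depleted of the export protein SEC23A deliver cargo to their surface almost normally, provided that they make little of it. In cells making a lot, delivery clearly slows. A related protein probably copes with light traffic, so averaging over all cells hides the loss.

Sheets of colon cells on standard membranes likewise look healthy in air, yet break down when their upper side loses oxygen and meets bacteria. A thin collagen film on a larger-pored membrane keeps them intact, for uncertain reasons. In both cases, something matters only once the system is pressed.

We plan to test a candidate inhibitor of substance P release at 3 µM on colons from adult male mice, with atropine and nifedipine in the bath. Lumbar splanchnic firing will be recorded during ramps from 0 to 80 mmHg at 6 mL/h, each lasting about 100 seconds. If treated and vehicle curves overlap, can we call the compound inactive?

That would be a broad verdict from a single, short-lived demand, and a process that is hardly being used can be blocked without consequence. Our ramp is the lightly loaded cell, or the sheet in air, so the error would be towards rejecting a working drug. Unlike the cargo data, however, these recordings hold no heavily loaded subset to reanalyse.

Overlap would show only that brief-ramp firing is spared. Although noxious, these ramps have no detectable substance P component, probably because they are too short. Prolonged, high-pressure distension reveals one worth about a third of the response.

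1. Run two reference ramps to 40 mmHg at 1 mL/h, and confirm stability.
2. Give compound, vehicle or the NK1 receptor antagonist aprepitant (10 µM) to separate preparations.
3. Continuing treatment, run one ramp to 120 mmHg at the same rate, lasting about ten minutes.
4. Express firing above rest relative to the second reference's peak increase, and compare curve areas.
5. Accept a negative only if aprepitant reduces firing.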